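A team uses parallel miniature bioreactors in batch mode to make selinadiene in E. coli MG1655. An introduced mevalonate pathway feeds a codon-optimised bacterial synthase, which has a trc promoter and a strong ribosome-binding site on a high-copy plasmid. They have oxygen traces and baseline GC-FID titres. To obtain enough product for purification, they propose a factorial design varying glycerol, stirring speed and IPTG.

Question 1. Which important factor is missing from the design?

The synthase promoter is missing. Despite the favourable codons, copy number and ribosome-binding site, trc may provide so little enzyme that about two-thirds of the attainable product is forfeited. Unused farnesyl diphosphate (FPP) also inhibits mevalonate kinase, probably compounding the loss. This happens inside the cell, whichever vessel holds it. All the proposed conditions could therefore share one ceiling. When both modules respond to IPTG, changing its dose cannot balance them independently.

Question 2. What should the team build and run first?

They should clone the synthase alone behind T7 on a ColE1-type plasmid and use a DE3 lysogen to provide T7 RNA polymerase. The route to FPP belongs on a medium-copy p15A plasmid under a moderate promoter such as lacUV5. A trc control must share that host and upstream plasmid.

Both strains should run at several IPTG doses. Workable starting conditions are Terrific Broth with 4% glycerol, one-fifth volume of nonane and 30°C, with samples at 24, 48 and 72 hours after induction. Aeration strips solvent, so they must track its volume and use titre = overlay concentration × remaining overlay volume ÷ aqueous volume. For recovery, they should dry the overlay, evaporate it under reduced pressure and purify on silica with hexanes.

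Question 3. How will they know whether the change helped?

They should compare titres and, ideally, soluble synthase and intracellular FPP. More enzyme and product with less FPP indicates that the synthase was limiting. Persistently high FPP suggests poor folding or slow catalysis. Low FPP without extra product points towards precursor supply or expression burden. This check matters because the evidence is narrow, and gains can range from slight to about threefold. The factorial design can then proceed with the better strain.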